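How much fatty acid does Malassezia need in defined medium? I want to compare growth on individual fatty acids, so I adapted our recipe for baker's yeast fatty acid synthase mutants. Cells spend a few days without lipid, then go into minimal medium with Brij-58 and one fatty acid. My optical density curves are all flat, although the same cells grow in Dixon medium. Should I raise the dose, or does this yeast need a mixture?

Change the detergent first. Brij-58 works for Saccharomyces mutants, but lipid-starved M. furfur and M. pachydermatis do not grow in it, even with 1 mM oleic or palmitic acid. Using less Brij does not help. Either acid supports efficient growth in 1% Tergitol NP-40, which supports none by itself. Check the bottle, because Nonidet P-40 is a different product.

Warm each fatty acid into 10% Tergitol at 5–10 mM and filter it. Suspend colonies in water without Tween, then shake them for three days at 33°C in minimal medium lacking lipid and detergent, at about 5 million cells per ml. Dilute cells and stock tenfold into minimal medium and follow OD600 for 72 hours, subtracting matching cell-free blanks.

Include Tergitol alone, which should stay clear. Keep the starvation step, since the weak growth in older Brij protocols may have come from carried-over lipid.

This advice rests on one strain per species, so try yours in both detergents, with and without palmitic acid, before running the full panel.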